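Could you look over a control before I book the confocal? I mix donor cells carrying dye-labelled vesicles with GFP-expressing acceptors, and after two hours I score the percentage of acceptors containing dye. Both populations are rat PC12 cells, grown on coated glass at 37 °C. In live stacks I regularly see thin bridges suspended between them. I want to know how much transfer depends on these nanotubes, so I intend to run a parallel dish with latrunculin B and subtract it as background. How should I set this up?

Latrunculin B is a reasonable choice here. It misleads in Dictyostelium, where 10 µM increases nanotubes roughly 25-fold, possibly with microtubule support, and where tubes also form in 5 µM latrunculin A. Those amoebae need 50 µM cytochalasin D instead. Your cells are rat PC12, whose nanotubes depend on F-actin and are suppressed by latrunculin, so go ahead with your design.

1. Run a short dose series, such as 1, 2.5 and 5 µM latrunculin B. Choose the lowest dose that removes the bridges while leaving cells attached and viable for two hours.
2. Wash the donors thoroughly, then plate all dishes at the same density and donor-to-acceptor ratio. Let the cells attach.
3. Add latrunculin B or the same final concentration of DMSO, and leave it in throughout the transfer period, because the effect is reversible.
4. Include acceptors alone to set the threshold for a positive cell. Give another dish of acceptors donor-conditioned medium to check for dye arriving without contact.
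5. Image live at 37 °C, since fixation breaks tubes. Take z-stacks at 0.2–0.5 µm spacing in at least ten fields per condition, and repeat on three independent days.
6. Count thin connections lying above the glass, using brightfield or a membrane label. Calculate 100 × tubes / total cells to confirm suppression.
7. For each day, subtract the percentage of dye-positive acceptors under latrunculin B from the percentage under DMSO. Report the mean difference and its spread across days.

Describe the result as latrunculin-sensitive transfer, because actin disruption also affects uptake and movement. Time-lapse recordings of vesicles crossing a bridge will help you attribute that transfer to nanotubes.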